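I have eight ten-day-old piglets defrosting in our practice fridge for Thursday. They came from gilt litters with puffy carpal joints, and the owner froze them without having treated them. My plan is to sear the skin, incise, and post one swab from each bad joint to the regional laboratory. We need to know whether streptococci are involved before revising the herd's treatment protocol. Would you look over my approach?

Add a 70% alcohol wipe before searing, because a quick flame leaves skin bacteria that can mask streptococci. Clean the site, wipe it, let it dry, and set all alcohol well aside. Then flame for 2–4 seconds and enter with a sterile blade. You might get half as many mixed cultures, though that estimate is tentative, so tally them on your reports. Because many swabs will still be contaminated, start each piglet with an unaffected-looking opposite joint. Streptococci are more convincing if they are common in diseased joints and scarce in these controls.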